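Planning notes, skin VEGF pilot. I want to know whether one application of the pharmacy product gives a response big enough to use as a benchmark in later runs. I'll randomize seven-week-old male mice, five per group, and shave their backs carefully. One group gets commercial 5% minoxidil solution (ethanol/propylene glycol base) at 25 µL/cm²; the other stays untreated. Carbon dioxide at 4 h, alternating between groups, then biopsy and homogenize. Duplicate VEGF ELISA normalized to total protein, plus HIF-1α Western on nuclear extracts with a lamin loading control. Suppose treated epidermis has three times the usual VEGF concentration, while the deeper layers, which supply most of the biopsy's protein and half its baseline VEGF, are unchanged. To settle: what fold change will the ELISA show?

I'm applying a method best suited to fairly uniform, easily lysed material to a layered, collagen-rich tissue. The ELISA will average whatever I extract, so I need to weight each layer by its contribution to baseline VEGF. If the whole biopsy starts with 100 units, 50 are epidermal and 50 are deeper. Treatment makes that 150 plus 50, or 200. The deeper layers supply most of the protein, but that denominator is essentially the same in both groups and cancels.

Does skin extract evenly enough for that arithmetic? Dermal collagen resists solubilization, but leaving it behind raises VEGF per milligram in both groups alike. What would matter is preferential recovery of one layer's VEGF. Even if I recovered only half the dermal VEGF, I would get 175 divided by 75, or about 2.3-fold. Thorough, consistent homogenization of biopsies cut to the same depth should keep the bias smaller than that.

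I also wonder about the ethanol and propylene glycol, which could irritate the skin and contribute to the VEGF or HIF-1α response. That would matter if I wanted to attribute the effect to minoxidil. Here my benchmark is the whole pharmacy product, so any solvent effect legitimately belongs to it and untreated skin is a suitable comparator. Irritation could also bring in plasma protein, but it would take roughly a 30% rise in extracted protein to pull twofold down to 1.5-fold. That is unlikely after one application and inconsistent with unchanged deeper layers.

I expect the ELISA to show about a twofold increase in VEGF per unit of total protein. That should be a usable benchmark, provided later runs keep the same product, four-hour interval and biopsy depth, and I describe it as the whole-skin response to the formulation.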